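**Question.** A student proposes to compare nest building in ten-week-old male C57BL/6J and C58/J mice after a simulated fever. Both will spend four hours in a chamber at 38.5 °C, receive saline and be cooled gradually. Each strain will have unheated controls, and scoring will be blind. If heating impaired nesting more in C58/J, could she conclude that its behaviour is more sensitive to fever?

**Model answer.** The design infers an internal state from an external condition, using one relationship for two populations. Such inferences make the second population seem more like the first than it is. Expectations from human serum, for example, exaggerate how much cholesterol one transporter exports into mouse serum, possibly because the sera contain different acceptors.

Here the assumption is that both strains settle about 1 °C above the air, as C57BL/6J does. C58/J runs hotter, so the extra impairment could reflect greater heating. Unheated controls cannot separate these explanations, and her conclusion would not follow.

For a body temperature of 39.5 °C, C58/J needs a chamber about 5 °C cooler. It exceeds 40 °C at her setting, even though it rests cooler. She should implant transponders at least three days ahead and pilot two or three mice from 33.5 °C, rising by 0.5–1 °C only after they stabilise below target. She should then compare strains at matched body temperatures and report both chamber settings.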